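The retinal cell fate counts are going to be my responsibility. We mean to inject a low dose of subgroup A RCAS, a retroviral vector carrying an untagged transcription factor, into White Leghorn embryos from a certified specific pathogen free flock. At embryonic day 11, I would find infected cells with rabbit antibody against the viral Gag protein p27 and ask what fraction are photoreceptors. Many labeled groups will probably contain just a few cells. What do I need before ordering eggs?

The natural first move is to stain one spare embryo and, if it is blank, start counting. That won't protect me. Uninjected retinas from some certified White Leghorn flocks stain for p27 at this age, sometimes in columns of two or three cells that resemble clones, and embryos within a flock can differ. I would be scoring the fates of cells that never received our gene.

So I'll order about eight extra embryos, leave them uninjected, and stain every fifth 10 μm retinal cryosection at day 11 with Charles River anti-p27 at 1:1000. Infected tissue and a secondary-only slide will accompany them. Any staining in those eight means finding a flock that passes or changing marker.

Even a clean screen misses a one-in-ten background rate about 40% of the time, so my tiny groups need separate confirmation regardless. For subgroup A, chicken anti-RSV A antiserum works at 1:5000. I'll verify that it labels infected tissue and spares any Gag-positive patches in uninjected embryos, then count only the groups it confirms.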